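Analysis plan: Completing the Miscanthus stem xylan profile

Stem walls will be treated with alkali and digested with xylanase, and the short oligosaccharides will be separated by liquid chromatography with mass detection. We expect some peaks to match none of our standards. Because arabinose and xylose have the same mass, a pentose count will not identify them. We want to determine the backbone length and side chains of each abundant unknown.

The usual first move would be to add a GH62 arabinofuranosidase and conclude that surviving peaks lack simple arabinose branches. That inference is unsafe for fragments of alkali-treated grass xylan. For at least one GH62, single α-1,3-arabinoses on consecutive xyloses persist through a day of digestion, although isolated ones come off. The same resistance occurs in a fragment with 4-O-methylglucuronic acid on the next xylose towards the reducing end. These arabinoses can be removed by at least one GH51.

Our main analysis will therefore compare three aliquots of each fraction, containing GH62, GH51 or no enzyme. Enzymes will be used at 2 μM, and all aliquots will stand for 24 h at 21 °C. Cleavage by either will count as evidence of arabinose.

Published findings are not uniform across laboratories, so we will qualify our own enzymes beforehand. The same digests will be applied to a mixture of two defined xylotetraose derivatives, one with adjacent arabinoses and one with an isolated arabinose. Each substrate peak will be integrated separately because their product is identical. To pass, GH51 must digest both and GH62 must leave only the adjacent pair. After a pass, crowding will be our first hypothesis for unknowns cleaved solely by GH51. After a failure, we will not use these digests to infer spacing.

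Unknowns resistant to both enzymes will be examined for xylose-capped arabinose, which neither can release. They will receive the cap-removing xylosidase CgGH3 at 2 μM for 24 h at 21 °C. A lack of response will not be taken to exclude a cap.

Every proposed identity will need independent support. Backbone length will come from matching the debranched product to a linear standard, and branch positions from tandem mass spectrometry of the untreated fragment. We will name the peaks for which these agree and purify any remaining abundant unknowns for NMR.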